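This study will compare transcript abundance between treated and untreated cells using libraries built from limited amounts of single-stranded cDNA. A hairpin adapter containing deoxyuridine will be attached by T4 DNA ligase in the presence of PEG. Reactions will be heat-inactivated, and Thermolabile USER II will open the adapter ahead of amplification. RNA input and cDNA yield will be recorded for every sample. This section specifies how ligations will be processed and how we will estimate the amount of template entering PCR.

Read counts from these libraries mainly represent molecules whose hairpins were opened, and USER II opens only about one ligated molecule in ten within a heat-inactivated ligase and PEG mixture. Near-complete digestion of free adapter in ligation buffer conceals this failure. All samples, including the scarcest, will therefore be purified before digestion, which should raise cleaved template roughly eightfold after allowing for a loss of around a tenth.

**Processing.** The dU will be positioned in the paired stem, because loop placement reduces cleavage. Each cooled 20 µL ligation will be made up to 50 µL with water, applied to a silica column that retains short single strands, and eluted in 16 µL of water. The eluate will receive 2 µL of 10× CutSmart and 2 µL of USER II (1 U/µL) and be held at 37°C for 15 minutes. A further column, in place of gel purification, will deplete adapter fragments that might form dimers with primers.

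**Cleavage.** A defined-length cDNA mimic will undergo identical handling, including heat inactivation. Equal amounts incubated with and without USER II will be resolved on a denaturing gel. Using the intact ligated band, we will compute:

Cleaved fraction = 1 − (treated intensity / untreated intensity).

**Yield.** Recovery from each column will be measured independently with a product-sized oligonucleotide and entered into this estimate:

Usable template = cDNA × ligation efficiency × first recovery × cleaved fraction × second recovery.

We anticipate that roughly 70% of ligated molecules will be usable. Cycle number will be titrated afresh to avoid overamplification, and additional cycles will not be treated as a remedy for poor cleavage.

**Limitations.** The expected efficiencies derive from model oligonucleotides and may overstate recovery of trace cDNA. Inputs near 10 ng of poly(A) RNA should give usable but less complex libraries. The inhibitory factor has not been identified, and the success of kits validated for direct USER addition does not establish compatibility with this reaction.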